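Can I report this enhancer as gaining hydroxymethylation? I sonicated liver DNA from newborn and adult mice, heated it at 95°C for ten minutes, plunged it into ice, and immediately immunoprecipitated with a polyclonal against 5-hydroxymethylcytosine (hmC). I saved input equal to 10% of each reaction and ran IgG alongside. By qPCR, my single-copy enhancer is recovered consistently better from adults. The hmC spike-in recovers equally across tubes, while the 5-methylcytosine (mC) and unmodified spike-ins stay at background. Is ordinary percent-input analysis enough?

Best answer: Yes, the ordinary analysis suits this experiment.

There would be reason to hesitate if the antibody had met double-stranded DNA. In a duplex, recognition can depend on the other cytosine of the CpG, with hmC/mC and hmC/hmC bound well and hmC/C largely missed. A change in the opposite strand's methylation could then resemble a change in hmC, even with a clean mC control. The evidence for that comes from only one polyclonal on short probes, and anyone using native DNA can check their lot by comparing matched hmC/mC and hmC/C duplexes.

You, however, heated your fragments to 95°C and snap-cooled them. Your single-copy enhancer was single-stranded during capture, so it had no partner strand to affect recognition. Go ahead as follows.

1. Check that the primers amplify efficiently and give one product, then average the technical replicates for each animal.
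2. Correct the input for the fraction you saved. For 10% input, adjusted input Ct = measured input Ct − 3.32, provided input and precipitate were eluted and diluted alike.
3. Calculate percent input = 100 × 2^(adjusted input Ct − IP Ct). This assumes that the product roughly doubles in each cycle.
4. Do the same for IgG, and confirm that specific recovery stands well above it.
5. Report the spike-in recoveries, which show that capture was specific and comparable between tubes.
6. Compare the ages with each mouse as one replicate, showing individual values and a confidence interval for the difference.

If the difference holds, report greater hmC enrichment at this enhancer in adult liver. As usual for this assay, that is a relative measure over fragments spanning your amplicon. It does not give the percentage of cytosines modified or tell you what lay on the opposite strand, and your question requires neither.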